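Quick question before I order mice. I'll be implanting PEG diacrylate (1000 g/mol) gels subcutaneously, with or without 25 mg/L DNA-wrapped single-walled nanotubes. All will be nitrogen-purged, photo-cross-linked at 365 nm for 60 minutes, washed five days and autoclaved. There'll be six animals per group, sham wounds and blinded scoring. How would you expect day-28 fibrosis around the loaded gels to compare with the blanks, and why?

I start from what a fibrosis score responds to: collagen and cells accumulating in response to the implant's surface, its mechanics and anything it releases. At 25 mg/L, the nanotubes are about 0.0025% of the gel's mass, or 2.5 μg in a 100 μL implant. They are typically hundreds of nanometres long, while PEG diacrylate this short forms a mesh of roughly a few nanometres. After five days of washing, very little nanotube or DNA should be accessible to cells. Ester hydrolysis and oxidation could eventually release some, but a tight network should remain largely intact for four weeks.

I do wonder whether the nanotubes could change stiffness, which would affect the capsule without any contact with tissue. There is too little material for appreciable reinforcement, so the more plausible route is absorption of the curing light. My rough estimate is an absorbance of 0.1 per millimetre at 365 nm, meaning about 20 to 40% less light at the back of a gel 1 to 2 mm thick. Nitrogen-purged acrylates normally cure within minutes, so an hour leaves ample margin. I'd expect it to take something like a severalfold change in modulus to shift fibrosis clearly, and that is unlikely here. Residual monomer should likewise be low in both groups after washing.

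If the nanotubes did nothing at all, I would still see a capsule, because PEG gels provoke a foreign-body response of their own. The blanks capture that, and the shams show the contribution of surgery.

So I expect similar day-28 fibrosis around loaded and blank gels: a thin collagenous capsule with some macrophages at the surface, exceeding the sham response in both cases. The tissue encounters essentially the same PEG surface, with the nanotubes sparse and trapped behind it. I'd order the mice as planned.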